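**Use gene activity to transfer RNA labels to ATAC cells**

In healthy human bone marrow, transferring cell type labels from an scRNA-seq reference to ATAC profiles works better with gene activity scores (accessibility pooled by gene) than with peaks. This applies to transfer through a bridge, a dataset with RNA and ATAC measured in the same cells, using either Seurat bridge integration or partial least squares (PLS) regression. Using peaks, the usual input, misclassifies broad cell types noticeably more often. It also makes broad and fine types harder to recover by clustering the predicted scores, although that loss is much smaller with Seurat.

A likely but unconfirmed explanation is that pooling sparse peaks reduces noise. Alternatively, peaks may need better tuning or a larger bridge.

Either way, keep the bridge and use gene activity as the ATAC input. First, compute it for both the bridge and the query cells you want to label, with identical gene definitions and normalization. Counting fragments over the gene body plus 2 kb upstream is a common convention, though not an established optimum.

Then, in Seurat, compute the bridge's ATAC reduction from this matrix and project the query into it before transferring labels.

For PLS, give each label a column, coded +1 for reference cells that have it and −1 otherwise. Fit a model on the reference RNA, starting with one component per label. Apply it to the bridge RNA and rescale the scores, as the Φ-Space package does, keeping them continuous. Fit a second model predicting those scores from bridge gene activity, apply it to the query, rescale again, and give each cell its highest-scoring label. These settings are workable, but not shown to beat alternatives. With gene activity, PLS and Seurat have similar classification error.

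The advantage isn't established for other tissues or references, disease, deeper sequencing, standalone scATAC-seq queries, or classifying fine types and enhancer-defined states.

To check your own system, take two multiome batches labelled from their RNA, with names matched to the reference. Use one as the bridge and predict the other from ATAC alone, once with gene activity and once with your usual peak pipeline. Keep the reference and cells fixed, then swap the batches. Compare each cell type's error rate and the mean across types. This shows which input works better, but not why. Choose whichever consistently wins on the types you need, or either if they tie.

Keep peaks for analysing individual enhancers, motif accessibility or peak-to-gene links, because pooling discards that detail. For the label transfer itself, use gene activity unless peaks match or beat it in your check.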